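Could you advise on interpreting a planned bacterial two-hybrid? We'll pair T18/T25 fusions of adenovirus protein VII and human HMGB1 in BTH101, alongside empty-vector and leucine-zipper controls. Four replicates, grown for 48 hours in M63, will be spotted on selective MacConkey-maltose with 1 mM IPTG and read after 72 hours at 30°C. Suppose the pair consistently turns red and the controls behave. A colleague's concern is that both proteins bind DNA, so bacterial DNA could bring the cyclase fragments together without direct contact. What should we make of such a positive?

Red growth on MacConkey-maltose requires T18 and T25 to reconstitute enough cyclase activity for cAMP to switch on maltose fermentation. Pale empty-vector pairings, with each fusion tested against the opposite unfused fragment, show that neither fusion does this alone. They do not directly exclude DNA bridging, because the unfused fragments do not bind DNA.

The question is therefore how efficiently DNA could assemble the enzyme. The fragments must physically meet in a productive orientation, which requires the fusions to sit within a few nanometres of each other. Both proteins bind with little sequence specificity, and the chromosome offers about 4.6 million base pairs. As a rough illustration, a few thousand copies of each would average one per kilobase or so, with only a small fraction immediately adjacent, and HMGB1 exchanges rapidly on DNA. Confinement to the nucleoid raises their concentration only a few-fold, while binding at scattered sites also tends to keep them apart. Very high expression or DNA condensation by protein VII could increase chance encounters, but these would have to sustain fermentation across whole spots in every replicate. That is possible, though less likely than affinity between the partners.

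There is also a straightforward basis for contact, since protein VII is highly basic and HMGB1 carries a long acidic tail as well as two boxes that bind other proteins. E. coli supplies no nucleosomes or other human or viral proteins to act as intermediaries.

A consistent red result with these controls should be read as good evidence that protein VII and HMGB1 interact, most likely directly. DNA bridging is not a strong enough explanation to discount it, and the experiment can proceed as planned. The appropriate report is an interaction in the bacterial two-hybrid assay. The stronger claim that binding needs no DNA at all would call for purified, nuclease-treated proteins.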